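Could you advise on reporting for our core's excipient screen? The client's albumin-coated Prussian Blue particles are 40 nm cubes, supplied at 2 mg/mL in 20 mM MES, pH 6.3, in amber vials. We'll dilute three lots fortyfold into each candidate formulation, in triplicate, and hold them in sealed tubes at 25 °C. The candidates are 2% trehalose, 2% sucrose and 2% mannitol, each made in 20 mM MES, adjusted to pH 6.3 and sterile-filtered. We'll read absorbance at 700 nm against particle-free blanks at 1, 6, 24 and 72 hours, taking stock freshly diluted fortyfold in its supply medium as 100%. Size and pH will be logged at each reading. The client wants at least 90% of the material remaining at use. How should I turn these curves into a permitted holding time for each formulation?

Your curves can support a holding time provided that losing particles lowers the absorbance at 700 nm. That is a reasonable expectation here, because the band comes from the intact mixed-valence iron lattice and disappears when it breaks down. Reduction to Prussian White could fade the colour without removing particles, but trehalose, sucrose and mannitol are non-reducing, and sucrose hydrolysis should be negligible over three days at pH 6.3.

The reference could mislead if it decayed on dilution, making every formulation look better than it is. Yours is freshly prepared in the same mildly acidic MES as the stock, so alkaline breakdown is unlikely, and any loss during a candidate's first hour will still count against it. Aggregation could distort absorbance through scattering or settling, but the albumin coat and low ionic strength make that a modest risk, which your size readings should expose. I see no reason to add to the design.

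Express each blank-corrected reading as a percentage of the fresh reference for its own lot, then calculate the triplicate mean and its one-sided 95% lower confidence limit, including the uncertainty in the reference. For each formulation, report the latest tested time at which that limit is at least 90% in all three lots, with every earlier time also passing and size and pH remaining within specification. Four time points say little about curve shape, so a pass at 24 hours and a failure at 72 gives a permitted hold of 24 hours. A failure at one hour means no hold is supported, while passing throughout supports 72 hours, the longest period tested. If all three formulations pass throughout, report them as equally acceptable. Suitable wording would be: "At 50 µg/mL in sealed tubes at 25 °C, at least 90% of Prussian Blue absorbance was retained for X hours in three lots."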